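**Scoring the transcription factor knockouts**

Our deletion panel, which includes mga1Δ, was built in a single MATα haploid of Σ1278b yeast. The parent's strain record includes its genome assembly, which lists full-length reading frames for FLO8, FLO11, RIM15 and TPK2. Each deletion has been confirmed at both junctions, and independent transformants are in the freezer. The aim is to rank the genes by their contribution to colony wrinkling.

Parental comparisons exaggerate the effects of mga1Δ and tpk2Δ when the parent has defective RIM15, as MLY40α does, because the two defects together remove much more structure than either alone. Our parent's assembly shows a complete RIM15. Being MATα does not imply carrying the stop allele, so the ordinary comparison applies.

1. Revive the parent and several transformants per deletion. Agreement among transformants guards against changes picked up during construction.
2. Use that same parent as the reference throughout. Mating type and ploidy can alter complexity, so a MATa or diploid substitute would add a second variable.
3. Plate all strains at equal spacing on one batch of yeast extract and peptone agar containing 0.5% glucose. Limited glucose encourages wrinkling, and a shared batch keeps nutrition comparable.
4. Photograph on day six and grade coded images, so that neither colony age nor expectation biases the ranking.
5. Rank the deletions by their loss of structure relative to the parent. Report consistent differences as single-gene effects in this background, treating close ranks as ties because the grades are coarse.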